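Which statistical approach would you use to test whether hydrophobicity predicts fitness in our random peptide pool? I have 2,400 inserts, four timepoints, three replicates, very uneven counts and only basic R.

I would estimate one fitness value per peptide, then use linear regression to test it against hydrophobicity. That keeps the R simple and treats the peptide as the unit of evidence, whereas treating all 12 measurements as independent would exaggerate significance.

- Group near-identical sequences into families, because mutants and sequencing errors can pass read filters, and one large family can dominate the regression. Run `tree <- hclust(as.dist(adist(peptides)), "single")`, then `cutree(tree, h = k)`, choosing k from a range where membership stays stable. Skip this for peptides short enough to match by chance.
- Calculate mean Kyte-Doolittle hydrophobicity up to the first stop codon.
- Keep inserts averaging at least 20 to 30 starting reads. Do not filter on later counts, which would remove the most harmful peptides. Some may already be too rare at the start, so your result describes the detectable ones.
- Add 0.5 to each count, divide by the sample total and take the log. Within each replicate, fit a slope against time, preferably in generations. If a peptide vanishes for good, stop at its first zero, since later zeros flatten the slope.
- Check that the replicates agree, then average the three slopes to get fitness. Represent each family by the member with the smallest standard error, since choosing the fittest would bias the result.

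With one row per family, run `fit <- lm(fitness ~ scale(hydrophobicity) + charge + pep_length, data = d)`, dropping length if it is constant. Uneven counts make some estimates noisier, so get robust confidence intervals by installing lmtest and sandwich and running `lmtest::coefci(fit, vcov. = sandwich::vcovHC)`. Avoid weighting by raw reads, which lets a few abundant clones decide the answer.

Report the hydrophobicity coefficient, which is the fitness change per standard deviation, with its interval and the numbers of sequences and families. Also give the R squared for hydrophobicity alone, because with 2,400 inserts even a trivial effect can be significant.

Plot the data with `scatter.smooth(d$hydrophobicity, d$fitness)` before trusting a straight line. If only the most hydrophobic peptides suffer, use `splines::ns(hydrophobicity, 3)` as the predictor. If outliers dominate, check the trend with a Spearman correlation. If the read filter removes much of your library, estimate the slopes in DESeq2 with replicate and numeric time in the design, since it handles low counts better.

Finally, repeat the analysis with a 100-read starting cutoff. A similar coefficient is good evidence that counting noise is not driving the result.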